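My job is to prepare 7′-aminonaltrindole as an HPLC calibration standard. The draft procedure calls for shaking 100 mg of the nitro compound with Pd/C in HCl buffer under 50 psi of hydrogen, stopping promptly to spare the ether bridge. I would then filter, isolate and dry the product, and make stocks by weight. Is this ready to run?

The draft trusts a reactive step to produce only the forms that we have thought of. But molecules with several ways to react can emerge as unexpected relatives, which then get familiar explanations. PCR does this by a different route: strands from two splice variants pair with each other, and the hybrids are mistaken for new variants.

My familiar explanation would be over-reduction. Yet this hydrogenation can also give a monochlorinated amine when run in HCl buffer, probably substituted on the phenol ring. The mechanism isn't known, so I can't count on stopping early to prevent it. If I weighed that material as target, my standards would be too weak, and samples measured against the target peak would read high.

The draft needs two changes. I will use acetic acid with the free base, since a hydrochloride would restore the chloride. I will also require positive-ion LC-MS before making stocks, checking the target at 430.21, over-reduction at +2 Da and chlorination at +34 Da. A 3:1 pair at 464.17 and 466.17 means purifying before weighing.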